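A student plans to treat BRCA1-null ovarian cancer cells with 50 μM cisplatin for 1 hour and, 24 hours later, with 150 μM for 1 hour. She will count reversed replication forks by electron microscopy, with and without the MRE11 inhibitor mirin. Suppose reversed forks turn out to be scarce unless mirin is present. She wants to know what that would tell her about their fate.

**1. Would this establish that MRE11 destroys reversed forks?**

No. After a cisplatin pre-dose, mirin restores reversed forks in these cells although DNA fiber tracts are intact without it. It also more than halves the fraction of forks with visible gaps. Most likely, fewer forks reverse to begin with. Mirin might steer forks from repriming into reversal, or it might stop resection too slight for fibers to register while separately keeping gaps too small to see.

**2. What should she measure before interpreting the rescue?**

She should run fibers with and without mirin on her two-dose schedule, measuring at least 150–200 two-color fibers per condition. She should also score her micrographs for single-stranded gaps on daughter arms, excluding the junction.

**3. How should she act on the fibers?**

Shortening that mirin prevents justifies concluding degradation. With intact tracts, she should first try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including a control without the pre-dose. Low reversal that mirin raises supports redirection, while high, unchanged reversal is inconclusive. Unless mirin prevents tract shortening, she should default to reporting mirin-sensitive reversal without a mechanism.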